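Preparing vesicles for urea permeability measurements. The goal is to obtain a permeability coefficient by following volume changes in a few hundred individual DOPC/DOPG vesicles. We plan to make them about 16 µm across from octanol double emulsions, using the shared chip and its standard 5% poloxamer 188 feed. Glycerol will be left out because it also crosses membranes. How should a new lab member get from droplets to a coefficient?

1. Secure a supply of intact bilayers first. Without glycerol, 5% poloxamer preparations can lose almost every vesicle during oil separation. Experience varies between labs for unexplained reasons, so test our chip.
2. Prepare small lots at 5% and 0.1% w/v with a membrane label and an enclosed dye. Introduce poloxamer the same way, so that only its level differs.
3. Tally filled vesicles with and without oil caps separately. Both hold dye, but only oil-free ones suit a bilayer measurement. Detached oil proves little, since burst vesicles release it too. Together with bright surroundings and few vesicles, it signals rupture.
4. Retain the standard feed if it supplies enough. If both lots rupture, look at osmotic matching and handling, since lowering poloxamer has not helped.
5. If rupture is limited to 5%, use the following salt-free recipe in full, because it is known to work as a package. The outside is 0.5 M glucose with 0.1% poloxamer, and the inside is 0.5 M sucrose with 0.02%, each at pH 7.6. The octanol carries 25 mg/mL 2:1 DOPG:DOPC. Add no poloxamer downstream. Droplets should have a diameter 1.2 times the dewetting channel's height and travel through it near 1 mm/s for about 30 seconds.
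6. Inspect again, because caps can last days at 0.1%. Slower confined flow, more lipid or a higher DOPG fraction helps remove them. One minute at 2,000 × g clears some samples, but in this system it will not save those made with 5 mg/mL lipid or in HEPES-buffered 100 mM NaCl.
7. Select only oil-free, dye-retaining vesicles, so that oil pockets and leaks do not distort the coefficient. Add urea, record radius against time and fit each volume curve.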